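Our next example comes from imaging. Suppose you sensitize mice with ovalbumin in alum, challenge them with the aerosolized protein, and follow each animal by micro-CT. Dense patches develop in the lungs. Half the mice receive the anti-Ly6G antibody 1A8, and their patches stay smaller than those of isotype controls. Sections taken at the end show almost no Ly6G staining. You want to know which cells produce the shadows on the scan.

Most of you will say neutrophils. But these lungs are crowded with eosinophils, which can display Ly6G during allergic inflammation, so 1A8 may have removed them too. The scanner cannot tell the two apart, and the injected antibody can block your stain.

So count eosinophils before naming a culprit. Digest the lungs and identify both granulocytes without Ly6G, checking their morphology. Eosinophils are the highly granular cells with CD11b, Siglec-F and little CD11c. Using cells per lung, calculate percent loss as 100 × (1 − treated / isotype) for eosinophils, neutrophils and CD4 T cells. Because expression varies by model, also measure eosinophil Ly6G in challenged controls against a fluorescence-minus-one tube.

If eosinophils hold steady, your answer has support. If they drop, run anti-CCR3 beside its own isotype, making sure it spares neutrophils and depletes eosinophils at least as well. Unchanged shadows then point toward neutrophils. Smaller shadows leave the question open until you try 1A8 in eosinophil-deficient animals. Meanwhile, your figure legend should credit only the anti-Ly6G treatment.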